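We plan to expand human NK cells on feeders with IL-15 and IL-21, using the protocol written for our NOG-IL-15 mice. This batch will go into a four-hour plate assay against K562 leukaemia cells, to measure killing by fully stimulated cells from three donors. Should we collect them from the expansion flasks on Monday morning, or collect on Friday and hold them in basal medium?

Collecting at the last moment sends cells into a test still marked by their culture. Such effects can be large: a spell in low serum can suppress a cancer line's later colony formation even in full serum. With NK cells, carried-over activation is probably why irradiated IL-15 mice can lose weight after transfer. Two to four cytokine-free days can prevent that, though reports are mixed and anyone injecting mice should check.

That harm requires an animal, however, and your cells are going into a plate. IL-15 supports NK survival and primes killing, which is exactly the state you want to measure. Keep the cytokines in until Monday, then wash, count viable cells and set up your usual effector-to-target ratios, treating all three donors alike.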